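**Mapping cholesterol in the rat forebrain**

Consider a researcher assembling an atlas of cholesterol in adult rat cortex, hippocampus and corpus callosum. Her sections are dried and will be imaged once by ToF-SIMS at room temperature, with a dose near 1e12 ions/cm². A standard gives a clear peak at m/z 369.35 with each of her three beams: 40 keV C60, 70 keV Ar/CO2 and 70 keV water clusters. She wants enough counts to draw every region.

A gentler beam does not necessarily make a brighter image. Signal reflects ejection and ionisation as well as molecular survival, and in this kind of imaging C60 outperforms the softer Ar/CO2, which can nearly erase grey matter. C60 is itself inconsistent in grey matter between laboratories. An atlas that includes cortex and hippocampus should therefore start with water clusters.

The cluster size follows from n = E / (ε × m), where E is beam energy, ε is target energy per mass and m is mean constituent mass. With 70,000 eV, 0.20 eV/u and 18 u, n is roughly 20,000.

Water leads on pure films and in negative mode, but neither guarantees that it beats C60 for positive ions in tissue. Since replication is limited, the researcher should image spare sections at matched dose and average counts / (dose × area) over about five areas each of cortex and corpus callosum. She should require signal throughout the section, and check the ratio between those regions against independent concentration measurements before treating contrast as biology.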